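The end of a sequence fails to align, and FALCON-Phase drops it without a word. I've been reading how this program separates a genome's two parental copies. Those ends are probably where the copies differ structurally, so the output understates their differences and can seem to lack genes.

Crab dissection has a similar trap. One molting hormone sits in small, easily torn regions of a storage organ. Miss them and the hormone appears to have been released, while an evenly spread control peptide looks fine. In both cases, handling removes a distinctive portion and the remainder is mistaken for the whole.

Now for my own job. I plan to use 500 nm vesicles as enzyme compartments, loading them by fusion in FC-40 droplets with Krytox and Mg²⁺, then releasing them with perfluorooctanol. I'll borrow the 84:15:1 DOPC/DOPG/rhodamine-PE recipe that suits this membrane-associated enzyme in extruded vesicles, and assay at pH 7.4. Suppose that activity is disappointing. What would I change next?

I too would be assuming that what I collect resembles what I supplied. Fusion and release are my trimming step, the lipid mix is my intact genome or organ, and the vesicles are the remnant. The resemblance is only in the logic, so it can't tell me what goes missing.

For this recipe, that is known: DOPC and dye are kept about a third as efficiently as DOPG, and probably end up in the oil. My enzyme would face a more negative membrane with 33–40% DOPG. I might blame confinement or homogenization when I had changed its lipid surroundings.

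I can't edit a script or pick out intact specimens, so I'll have to compensate beforehand. Before adding more enzyme, I'll get LC-MS, with internal standards, on the starting mix and released vesicles. Each desired fraction gets divided by that lipid's retention relative to DOPG, and the set rescaled. My provisional recipe is 93.4% DOPC, 5.5% DOPG and 1.1% dye. Since that is only arithmetic so far, I'll try 4%, 6% and 9% DOPG, reanalyse the products, and retest activity in a batch confirmed to be near 15%.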